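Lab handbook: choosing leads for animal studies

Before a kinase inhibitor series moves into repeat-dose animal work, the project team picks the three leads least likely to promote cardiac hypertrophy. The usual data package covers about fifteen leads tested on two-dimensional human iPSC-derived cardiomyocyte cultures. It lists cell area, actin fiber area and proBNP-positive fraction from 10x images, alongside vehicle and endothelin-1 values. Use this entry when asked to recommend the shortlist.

1. **Measure NPPA and NPPB mRNA by qPCR for every lead before ranking.** Staining and low-power morphology can both overlook two- to fivefold induction, so choosing the quietest images may advance an active compound.
2. **Expose cells aged 30 days or more for 24 hours in serum-free medium.** Use nontoxic doses, because injury distorts expression.
3. **Run vehicle, endothelin-1 and 10 nM bryostatin-1.** The last tests sensitivity to moderate activity, which a powerful agonist cannot establish.
4. **Normalize to correct for RNA input.** Subtract the mean ACTB and 18S Cq to get ΔCq, then compute 2^−(ΔCq lead − ΔCq vehicle).
5. **Estimate uncertainty across four or five differentiations.** Average sister wells, since they are not independent.
6. **Shortlist only demonstrated negatives.** Both controls must respond, and both genes' upper confidence limits must stay under your vehicle-derived cutoff. Start with 1.5-fold, which is unvalidated, and rerun uncertain leads.
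7. **Give no credit for reduced fiber area.** Even endothelin-1 can lower it by about a fifth. This may vary with line and maturity, so inspect your own controls.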